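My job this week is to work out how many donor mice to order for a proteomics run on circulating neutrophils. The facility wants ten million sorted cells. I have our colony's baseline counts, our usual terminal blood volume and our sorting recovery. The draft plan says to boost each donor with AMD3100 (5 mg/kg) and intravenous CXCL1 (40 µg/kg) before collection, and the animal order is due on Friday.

Any estimate assumes the donors survive until collection, and injecting these doses at once can swiftly kill even normal mice. I'll specify the tolerated sequence of AMD3100, a 20-minute wait, and then CXCL1.

That is approximately additive, yielding 10 to 14 times baseline, or at best about double one agent. Conservatively, donors = cells needed ÷ (10 × baseline concentration × blood volume × recovery), rounded up.

Since the lethality evidence is slight and inconsistent across labs, I'll confirm tolerance and yield in a few continuously monitored mice, with humane endpoints agreed, before ordering.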